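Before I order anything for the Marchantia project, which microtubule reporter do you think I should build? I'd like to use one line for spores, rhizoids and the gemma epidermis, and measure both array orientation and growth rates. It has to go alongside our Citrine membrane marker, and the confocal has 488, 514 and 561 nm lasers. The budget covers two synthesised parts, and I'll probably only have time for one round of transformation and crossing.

I'd build mScarlet-I fused to the N terminus of Marchantia beta-tubulin MpTUB2, driven by the MpEF1α promoter. It excites well at 561 nm and separates from Citrine in sequential scans. Tubulin shows array orientation directly, and frames every two seconds give growth rates wherever you can resolve individual ends.

I'd spend the second part on MpEB1 with a C-terminal mScarlet-I and transform it in parallel. It becomes the better single line if arrays are too dense, since comet tracks give both speed and direction, although they miss stable microtubules.

Use a different selection marker from your Citrine line, and start inducing sex organs under far-red light early. Screen about twenty transformants, then cross two or three moderately bright ones of the appropriate sex with straight rhizoids, since spore expression may vary.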